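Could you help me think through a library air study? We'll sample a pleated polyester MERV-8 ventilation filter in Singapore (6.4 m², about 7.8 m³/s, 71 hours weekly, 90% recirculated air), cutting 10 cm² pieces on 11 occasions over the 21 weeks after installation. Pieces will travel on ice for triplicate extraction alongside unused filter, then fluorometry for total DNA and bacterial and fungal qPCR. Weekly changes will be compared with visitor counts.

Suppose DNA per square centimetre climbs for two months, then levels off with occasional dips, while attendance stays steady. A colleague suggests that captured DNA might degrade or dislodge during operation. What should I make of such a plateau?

Treat the plateau as a levelling of the DNA you can recover from the filter. It does not show that deposition stopped or that the air became cleaner. Your colleague's explanation is plausible, and it would undermine using weekly changes as a measure of weekly input.

The filter holds what has arrived minus what has been lost. Your airflow sends roughly 300 m³ through each 10 cm² piece every week. With steady airborne concentrations and no losses, DNA should keep climbing, reaching more than twice its two-month level by week 21. The filter is unlikely simply to be full, since dust loading generally maintains or improves mechanical capture.

Meanwhile, captured cells spend months exposed to oxidants, air moving at about 1.2 m/s, and probably higher humidity during shutdowns. Losses need not be fast to matter. As a rough estimate, losing a quarter to a third of the stored DNA each week would flatten the curve at about two months under constant input. Weekly changes would then be near zero however much visitors contributed, so a poor correlation with attendance would tell you little, especially when attendance hardly varies.

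The curve alone cannot establish that mechanism. Poorer extraction from dusty pieces, reduced airflow or a seasonal fall in outdoor spores could also flatten it, and dips within the spread of your triplicates may just be patchy loading. If only qPCR levels off while fluorometry keeps rising, suspect PCR inhibition.

To measure input, mount fresh pieces of the same medium for one week at a time, with comparable airflow, and compare those with visitor counts. Also spike early and late samples with a known quantity of cells to check recovery. If the weekly pieces add up to much more than the long-running filter holds, and recovery is unchanged, DNA is being lost during operation.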